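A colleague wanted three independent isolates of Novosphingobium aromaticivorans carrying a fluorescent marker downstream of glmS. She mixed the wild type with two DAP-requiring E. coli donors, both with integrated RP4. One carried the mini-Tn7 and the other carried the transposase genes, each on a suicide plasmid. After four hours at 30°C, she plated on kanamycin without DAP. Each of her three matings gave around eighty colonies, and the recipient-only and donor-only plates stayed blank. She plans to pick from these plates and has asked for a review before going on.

Colonies like these arise when a recipient receives both suicide plasmids and makes enough transposase to move the transposon into its chromosome before the plasmids are lost. Kanamycin removes unmodified recipients, and the absence of DAP removes the donors.

That sequence can be too rare to be useful. In wild-type Rhodobacter sphaeroides, the same three-strain mating can give no colonies even though both donors carry RP4, and yields in Novosphingobium vary widely. When recovery is too low, the remedy is a fourth strain carrying a conjugal helper such as pEVS104. In Rhodobacter, expressing tnsABCD beforehand from a curable plasmid also helps substantially.

Here, however, every mating gave dozens of colonies, the controls were clean, and she needs only three isolates. Recovery is already sufficient. Repeating the mating with a helper, or building a recipient that expresses transposase, would cost time and give her nothing she needs. She should go ahead as planned.

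1. Pick two or three colonies from each mating, and record where each came from so that the final isolates are independent.
2. Streak them to single colonies on kanamycin without DAP.
3. Confirm the insertion junction by PCR, using one primer in glmS and one in the transposon. Run the parent as a negative control, since resistance alone does not establish where the marker is.
4. Measure fluorescence against the parent to confirm that the cargo is expressed.
5. Compare growth with the parent in the medium she will use for her experiments.
6. Freeze one verified isolate from each mating.

The insertions can be expected to persist for dozens of generations without antibiotic. If she wants a frequency from future matings, she should also count recipients on plates without antibiotic or DAP and divide resistant CFU by total recipient CFU. Her present method needs no change.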